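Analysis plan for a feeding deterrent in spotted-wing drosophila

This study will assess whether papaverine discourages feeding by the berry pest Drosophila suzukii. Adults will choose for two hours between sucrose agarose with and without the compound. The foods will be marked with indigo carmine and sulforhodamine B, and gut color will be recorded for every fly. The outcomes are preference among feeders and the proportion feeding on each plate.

The conventional design would average over reversed dye assignments. We will not reverse them, because papaverine reduces indigo carmine's visibility over time, which can conceal papaverine meals, inflate deterrence and lower the apparent proportion feeding.

All test plates will carry papaverine in sulforhodamine B (0.5 mg/mL) and plain sucrose in indigo carmine (0.25 mg/mL). Preference will be (red − blue)/(red + blue + purple), with sucrose-only plates measuring dye bias. Because the evidence for fading is qualitative, we will also compare dyed foods with and without papaverine, both fresh and aged.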